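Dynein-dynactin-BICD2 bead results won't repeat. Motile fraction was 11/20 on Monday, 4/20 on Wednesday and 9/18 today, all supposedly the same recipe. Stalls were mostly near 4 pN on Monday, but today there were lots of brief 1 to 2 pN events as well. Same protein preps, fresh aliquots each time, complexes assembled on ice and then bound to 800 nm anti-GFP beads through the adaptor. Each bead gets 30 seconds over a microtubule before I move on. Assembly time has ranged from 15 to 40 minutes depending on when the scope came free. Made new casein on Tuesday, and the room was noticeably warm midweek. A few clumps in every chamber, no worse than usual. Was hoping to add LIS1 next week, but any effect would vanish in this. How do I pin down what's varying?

Assembly time is my first suspect. Brief 1 to 2 pN events are typical of dynein without properly engaged dynactin, whereas 4 pN fits the full complex. Your motile fractions are weaker evidence: with 20 beads, each is uncertain by about 20 percentage points, so even Wednesday could be chance.

1. Compare 15 and 40 minute assemblies from the same aliquots on one day, staggering the starts and fixing the bead binding time. More 4 pN stalls at 40 minutes means you need the longer incubation, while fewer suggests ageing.
2. Compare early and late beads within each chamber. If weak events increase, complexes are probably dissociating after dilution, so dilute just before loading and replace chambers every 20 to 30 minutes.
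3. If timing makes no difference, test the new casein against the old or another batch. Log the stage temperature throughout.

Score about 50 beads per condition, keeping your 30 second rule and skipping clumps. Record the proportion of motile beads reaching sustained stalls above 3 pN. If weak events persist, try two to three times more dynactin, and avoid excess adaptor, which competes for bead sites.

Add LIS1 once two sessions agree. Run it alongside a buffer control from the same master mix each day, with matched timing, because LIS1 itself promotes assembly.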